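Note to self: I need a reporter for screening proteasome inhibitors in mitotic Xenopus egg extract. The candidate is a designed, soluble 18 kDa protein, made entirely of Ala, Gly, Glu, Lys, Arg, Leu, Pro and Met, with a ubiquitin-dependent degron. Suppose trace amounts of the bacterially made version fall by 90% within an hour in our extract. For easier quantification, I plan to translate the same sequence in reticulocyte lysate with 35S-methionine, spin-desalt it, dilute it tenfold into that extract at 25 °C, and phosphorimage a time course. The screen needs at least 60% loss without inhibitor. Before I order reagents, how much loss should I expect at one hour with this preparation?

A 90% fall in an hour corresponds to a half-life of about 18 minutes, assuming roughly exponential decay. Your 60% threshold needs only 45 minutes, so the translated protein could be degraded two and a half times more slowly and still pass.

The sequence has methionine for labelling and lysine for ubiquitination. Without serine, threonine, tyrosine or cysteine, it offers little scope for phosphorylation or disulfides to distinguish the preparations. The lysate might acetylate its amino terminus, but that should matter mainly if the degron depends on that end, and nothing here suggests so. A small, soluble protein is also unlikely to leave a large aggregated fraction.

Much more substrate could saturate the ligase, but translation typically yields nanomolar amounts, which you then dilute. Going lower should leave the fractional rate unchanged. Much more lysate could weaken the extract or disturb its mitotic state, but a tenth of the volume is modest, and desalting removes small inhibitory components. Your temperature is near the warm end for egg extract, though reasonable for an hour. Even a fifteen-minute lag would leave you with about 80% loss.

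The readout could mislead if label kept entering new protein, since messenger RNA survives the spin column. However, most free radioactive methionine will be gone, and the extract dilutes the remainder. Globin also survives and runs close to 18 kDa, so it could distort your band. It is essentially unlabelled and constant across time points, so it should affect band shape more than measured loss.

I would order the reagents and expect about 85% loss at one hour, with 75 to 90% a plausible range. That is an extrapolation from the bacterial protein, but I am quite confident you will clear 60%. Keep the gel loading light enough to limit globin distortion, and include a proteasome inhibitor in the first time course to confirm that the band's disappearance responds to inhibition.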